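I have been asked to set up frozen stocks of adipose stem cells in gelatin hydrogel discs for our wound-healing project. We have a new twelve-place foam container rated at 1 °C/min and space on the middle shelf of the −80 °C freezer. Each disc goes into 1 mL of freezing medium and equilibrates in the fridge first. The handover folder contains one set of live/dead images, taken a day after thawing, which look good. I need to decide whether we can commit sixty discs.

A cell injured during freezing can stain as alive for days, so these images cannot settle my question. Nor can the rating, since containers sold for the same rate can differ about threefold in cooling time. My first job is to get our own curve.

I'll put a logging probe rated for −80 °C into 1 mL of freezing medium, load the other eleven places as intended and seal the lid around the wire. I'll include the fridge step and record every minute until the temperature settles, making four runs.

Then I'll plot them. Cooling tails off near freezer temperature, so I'll divide 30 °C by the minutes spent between −10 and −40 °C. I want a gradual, repeatable fall taking about 30 minutes. Reaching −80 °C inside an hour would worry me. If it is too fast, I'll add insulation or thermal mass, or switch containers, and measure again.

Once satisfied, I'll fix the load, starting temperature and shelf position. The slowest run will set the minimum wait before transfer to liquid nitrogen. A different load or freezer will mean new curves.

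Next I need pilot discs, with unfrozen controls from the same casting. I'll give thawed discs 24 hours in culture, then assess dead fraction, cell number, spreading and VEGF, repeating at 96 hours. I'll measure the discs too, because shrinkage alone can raise density by around half. The number to compare is total cells, which is density times gel volume.

I'll commit the sixty if viability holds, growth resumes and VEGF accumulates, even if it stays below the controls.

The evidence blaming cooling rate is limited, and container or batch effects could contribute. I therefore won't reject plain foam on sight or treat any total cooling time as ideal. My pilot will show whether this arrangement suits our gel.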